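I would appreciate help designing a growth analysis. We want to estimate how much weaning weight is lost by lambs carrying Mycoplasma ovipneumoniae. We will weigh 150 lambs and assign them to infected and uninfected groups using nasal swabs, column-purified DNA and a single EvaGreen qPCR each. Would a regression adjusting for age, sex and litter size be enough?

The regression is reasonable, but secure the infection labels first. Undiluted sheep nasal extracts can inhibit this type of qPCR. If yours is affected, most carriers will enter the "uninfected" group, probably shrinking any weight difference.

Collect nasopharyngeal swabs and run each extract undiluted and at 1:10, counting amplification with the correct melt peak in either well. Because this still misses infections, retest negative extracts by conventional 16S or nested rpoB PCR and sequence the products. Fit your model to those combined calls.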